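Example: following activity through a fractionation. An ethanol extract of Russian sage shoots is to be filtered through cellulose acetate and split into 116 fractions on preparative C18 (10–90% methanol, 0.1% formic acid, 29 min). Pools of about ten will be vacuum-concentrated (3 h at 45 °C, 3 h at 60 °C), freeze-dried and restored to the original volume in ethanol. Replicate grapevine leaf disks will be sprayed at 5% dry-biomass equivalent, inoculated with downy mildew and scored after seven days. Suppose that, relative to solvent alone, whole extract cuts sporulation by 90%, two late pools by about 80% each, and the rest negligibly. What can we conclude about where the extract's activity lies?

The pools have been through much more than the whole extract, so the first question is whether handling could have created their activity. Formic acid and methanol can harm both leaf and mildew, but they are volatile and should be largely removed by concentration and freeze-drying. Residual acid would hardly single out two late pools when it ran throughout the gradient. Ethanol is covered by the solvent control. Material leached from the filter or column could elute late, but it would have to be potent enough to suppress sporulation by 80%, and the original extract is already active. That is an unlikely coincidence.

Handling could also remove activity. Cellulose acetate may retain some hydrophobic material, C18 may hold the greasiest constituents at 90% methanol, and six warm hours under vacuum will strip much of the cineole and camphor. Such losses would matter if the recovered pools failed to approach the parent extract. Here each of two comes close at the same biomass equivalent, so whatever was lost is not needed for strong protection. Because inhibition levels off near its ceiling, however, this does not establish complete recovery.

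Finally, heat, air and acidic methanol can alter sage diterpenes, for example by oxidising carnosic acid to carnosol and related products. This is plausible and will matter when naming the active molecules. It does little to the assignment of pools, since changes during drying happen after the material has been separated and collected.

The reasonable conclusion is that the extract's main recoverable activity lies in the two late pools, in relatively hydrophobic constituents that remain active after drying. The two 80% effects need not sum to 90%, since either pool alone can give nearly maximal inhibition. They may contain different actives or, if adjacent, share one across their boundary. The next step is to test their individual fractions in dilution series and check the active peaks against fresh extract.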